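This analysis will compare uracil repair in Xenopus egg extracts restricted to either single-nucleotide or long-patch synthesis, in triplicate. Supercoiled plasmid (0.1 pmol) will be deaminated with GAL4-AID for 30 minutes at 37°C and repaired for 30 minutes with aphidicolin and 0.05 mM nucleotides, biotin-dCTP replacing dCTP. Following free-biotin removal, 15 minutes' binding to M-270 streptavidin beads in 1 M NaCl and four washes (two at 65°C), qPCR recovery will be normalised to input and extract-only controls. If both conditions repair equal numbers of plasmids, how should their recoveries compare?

Consider one plasmid passing through the assay. AID converts one or more cytosines to uracil, and the extract removes them. Because each uracil lies opposite guanine, even single-nucleotide repair inserts a biotinylated C. A long patch of roughly two to ten nucleotides inserts that same C and typically only zero to two more. Both routes therefore label the plasmid, and the difference per site is modest. Aphidicolin could limit how much long-patch repair occurs, but equal numbers of repaired plasmids are assumed here.

The plasmid next spends 15 minutes among the beads, where extra biotins might improve its chance of capture. For a large bias, singly labelled molecules would have to fail in most encounters while those with two or three succeeded. However, free biotin has been removed, high salt screens electrostatic repulsion, and ordinary bead quantities offer excess sites for 0.1 pmol of DNA. A large, slowly diffusing plasmid that reaches a bead also touches it repeatedly. Extra biotins do not speed its arrival, and those in one patch lie within a few nanometres of each other, sharing much the same accessibility. AID's tendency to deaminate several sites further reduces the number of plasmids relying on a single label. Some kinetic advantage is possible, but it should be small compared with the ratio of patch lengths.

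During the hot washes, a single attachment might let go. Yet streptavidin–biotin generally withstands brief washes at 65°C in salt-containing buffer, with substantial release favoured by hotter or nearly salt-free conditions. The label also remains within a long duplex that will not melt away. The qPCR then counts each retained plasmid once, however many biotins it carries.

The normalised recoveries should therefore be approximately equal, with at most a modest advantage for long-patch repair. The assay chiefly reports how many plasmids underwent repair synthesis, rather than how many nucleotides were replaced.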